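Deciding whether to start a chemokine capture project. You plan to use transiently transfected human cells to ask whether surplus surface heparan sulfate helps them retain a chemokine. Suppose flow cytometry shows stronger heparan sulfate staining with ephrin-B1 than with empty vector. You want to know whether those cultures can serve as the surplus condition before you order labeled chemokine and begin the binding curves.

Surface heparan sulfate staining is lowered by polyethylenimine (PEI) transfection in human HEK293T cells. Ephrin-B1 gives more signal than mock against that depressed baseline, which does not establish a surplus. If your cultures received PEI, the binding study could be comparing two conditions that are both at or below normal, however carefully the doses were matched.

**Action.** Base the decision on ephrin-B1 and mock cultures transfected with Lipofectamine. Keep untreated cells beside them to show whether delivery lowers staining in your line. Stain in PBS with 1% BSA, using 10E4 at 10 μg/mL for 30 minutes at 4 °C and then FITC anti-mouse IgM. Run secondary-only controls, count at least 20,000 viable cells per sample, and measure expression separately.

**Decision.** Bench experience in HEK293T cells is that Lipofectamine preserves normal staining and ephrin-B1 adds nothing to it, despite similar expression. Expect the advantage to disappear in those cells. Unless your increase holds without PEI, drop ephrin-B1 as the surplus condition and hold the chemokine order.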